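When a polymer's dissolved carbon vanishes from a flask of sewage sludge, a hasty reader declares it biodegraded. Much of it may never have been metabolised, probably because fragments stick to sludge or glass. Oxygen uptake gives the sounder measure of what microbes have consumed.

Likewise, an antibody used to detect DNA:RNA hybrids in bacterial DNA also binds double-stranded RNA left after purification. This contaminant can be more abundant in mutants, imitating the expected biology. Researchers must digest it away, then count only what a hybrid-specific enzyme removes.

In each case, two contributions enter one number that bears the name of just one.

**Exercise**

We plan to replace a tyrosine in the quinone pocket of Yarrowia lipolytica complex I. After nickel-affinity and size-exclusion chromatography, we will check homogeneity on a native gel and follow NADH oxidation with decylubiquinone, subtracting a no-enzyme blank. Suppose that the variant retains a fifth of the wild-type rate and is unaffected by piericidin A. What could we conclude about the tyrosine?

**Solution**

We could conclude very little. Lost NADH, like lost carbon, does not reveal what removed it. The counterpart of the stray RNA is NDH2, an alternative dehydrogenase that performs the same electron transfer and ignores piericidin. It could supply the whole residual rate, so we might wrongly decide that the tyrosine matters for inhibitor binding but is dispensable for turnover.

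NDH2 co-purifies variably through both columns, even when native gels look homogeneous. Subtraction works for the hybrids, but subtracting the piericidin-insensitive rate here could erase real resistance. Change the donor instead to 200 µM deamino-NADH, which NDH2 essentially does not oxidize, and assay with and without 1 µM piericidin. Consider resistance only if the inhibited variant clearly exceeds inhibited wild type, and confirm it by titration. If both variant rates merely match that baseline, report no detectable activity and do not normalize them to enzyme content.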